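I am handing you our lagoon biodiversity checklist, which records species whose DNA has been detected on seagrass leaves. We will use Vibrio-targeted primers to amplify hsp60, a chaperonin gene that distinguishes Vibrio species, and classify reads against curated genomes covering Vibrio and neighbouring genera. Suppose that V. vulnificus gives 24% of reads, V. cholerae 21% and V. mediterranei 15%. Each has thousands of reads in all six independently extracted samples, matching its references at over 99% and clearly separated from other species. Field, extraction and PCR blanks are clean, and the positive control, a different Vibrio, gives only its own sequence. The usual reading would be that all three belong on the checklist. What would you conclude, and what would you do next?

Let's start with what an entry commits us to, which is only that a species' DNA was detected on seagrass leaves. So I need to ask whether these sequences could have come from somewhere else, or could be carrying the wrong names.

Contamination comes to mind first, especially with two familiar pathogens that laboratories often keep. But the field, extraction and PCR blanks are clean, and the positive control is a different species that yields only itself. Reads leaking between libraries should also turn up in those controls, and would hardly supply thousands of reads in each of six independent extractions. I can let that go.

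Could the names be wrong? A classifier can force an unfamiliar sequence onto its nearest reference, and I know that V. cholerae has close relatives such as V. mimicus. Here, though, the curated references cover Vibrio and its neighbours, the matches exceed 99%, and other species are clearly separated. PCR errors or chimeras would not plausibly build the same abundant, nearly exact matches six times. Transfer of hsp60 between species is conceivable, but nothing here points to it.

Then I wonder whether the combination makes ecological sense. From general knowledge, V. vulnificus and V. cholerae favour brackish water, while V. mediterranei is a coastal marine organism, and a lagoon can readily hold all three. Environmental V. cholerae usually lacks cholera toxin, so finding it is no extraordinary claim demanding extra proof.

The DNA might come from dead cells or from material that settled on the leaves, but it would still meet your criterion. Primer bias could certainly distort the percentages, which are shares of a targeted amplicon pool. That would matter for ranking abundance, whereas your list only records detection.

I am left with no serious competing explanation, and I am confident in the usual reading. I would add V. vulnificus, V. cholerae and V. mediterranei to the checklist as detected by hsp60 sequencing, with no further experiment.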